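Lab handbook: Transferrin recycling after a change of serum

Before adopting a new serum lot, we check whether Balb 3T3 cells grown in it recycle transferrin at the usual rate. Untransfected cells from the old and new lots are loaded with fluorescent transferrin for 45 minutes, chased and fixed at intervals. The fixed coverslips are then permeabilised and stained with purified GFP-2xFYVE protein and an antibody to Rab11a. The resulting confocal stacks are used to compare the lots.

The usual approach is to compare release curves, which can mislead when living cells express 2xFYVE. The probe sequesters PI3P and can disperse the central Rab11a compartment, even in dim cells, while release stays normal. Here it is added after fixation and cannot alter trafficking, so proceed as usual.

1. Subtract background, because it inflates apparent retention.
2. Divide transferrin intensity by its starting value, because uptake may differ.
3. Compare release half-times across independent cultures, because preparations vary.
4. Read Rab11a staining directly, because its distribution was set before the probe arrived.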